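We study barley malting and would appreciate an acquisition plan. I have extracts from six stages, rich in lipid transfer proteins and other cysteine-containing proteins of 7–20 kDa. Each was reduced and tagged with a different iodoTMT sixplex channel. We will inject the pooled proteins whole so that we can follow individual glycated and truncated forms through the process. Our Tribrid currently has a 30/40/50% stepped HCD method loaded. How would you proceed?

Replace that method with two scans of each precursor, using 25% CID to establish identity and 80% HCD to read the channels. Undigested proteins need much harsher activation for reporter release than for sequencing, so your current settings might cover all six stages for only a quarter of identified cysteine-containing forms, even with convincing ratios. Expect the pairing to identify fewer forms but quantify up to twice as many, reaching roughly 60% completeness. Those estimates come mainly from bacteria, so check the complete fraction in one barley run first.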